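It is easy to blame the detection guide itself when the CRISPR enzyme Cas12a finds its target slowly in a real sample. Yet that guide may be fast in clean buffer. Unrelated DNA offers partial matches, which probably detain the enzyme, so material that produces no signal still costs time.

Yeast engineers meet a related surprise when they anchor enzymes to fat droplets. Two enzymes that each raise output when anchored alone can yield less together than the better one did, probably because the surface is limited. In both cases, separate tests conceal a contest for something scarce.

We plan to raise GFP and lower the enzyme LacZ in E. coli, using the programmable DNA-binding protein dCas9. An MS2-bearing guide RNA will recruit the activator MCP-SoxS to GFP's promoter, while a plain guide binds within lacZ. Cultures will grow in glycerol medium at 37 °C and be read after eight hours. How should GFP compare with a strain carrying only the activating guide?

Like droplet surface, dCas9 must accommodate two occupants. Like the unrelated DNA, the second guide can tie up protein without touching the gene being watched. GFP may therefore be much dimmer, falsely suggesting a link to lacZ.

The analogies cannot name the winner, but plain guides appear to capture dCas9 better, and can suppress activation even with no target. Laboratories disagree on how much this matters, so include a targetless guide as a check. Build both working guides and that control on one MS2 scaffold, such as b2. Bound downstream of a promoter, it still represses despite recruiting SoxS. Inducing the control should leave GFP unchanged. If GFP drops, reduce the second guide's expression while confirming that LacZ stays low.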